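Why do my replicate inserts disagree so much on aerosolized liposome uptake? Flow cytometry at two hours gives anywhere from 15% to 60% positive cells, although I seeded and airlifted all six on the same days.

My best bet is that the inserts are receiving different doses, although percent positive can exaggerate the spread. These are the causes I'd consider, likeliest first.

1. Deposition is uneven. An off-centre nebulizer, a tilted chamber or dripping condensate changes the dose by position, and output can drift between runs. Level the chamber, clean the mesh, mix the suspension just before loading, and keep volume and settling time fixed. A little salt in the vehicle helps a mesh nebulizer run steadily.
2. The gate cuts through a dim population. When all the cells shift slightly, small brightness differences produce large changes in percent positive. Gate on live single cells against a vehicle-exposed control, and report median fluorescence too.
3. The apical surfaces differ. Mucus, leaked medium and patchy confluence all alter uptake, even in cultures of the same age. Wash every insert the same way the day before, remove residual liquid before dosing, and exclude wet inserts or TEER outliers.
4. Harvesting varies. Incomplete detachment selects a subset of cells, while surface-bound liposomes count as uptake. Stop all inserts with three cold washes, dissociate for the same time, check the membranes for leftover cells, and keep suspensions on ice.

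Start with your existing files. If the medians are close and the histograms straddle the gate, the problem is mainly analysis. Also plot the results against chamber position and harvest order.

Next, nebulize your labelled liposomes onto six cell-free inserts in the usual positions, dissolve the deposits in detergent, and read the fluorescence. A coefficient of variation under about 15% is reasonable, while a much larger one points to delivery. If deposition is even, pipette an identical small dose onto six cultures. Continued scatter then implicates the cultures or harvest.

If some variation persists, keep each insert's washes and measure their fluorescence along with an aliquot of lysed cells, so you can express uptake as a fraction of the recovered dose. Randomize positions and treat each exposure run as one replicate.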